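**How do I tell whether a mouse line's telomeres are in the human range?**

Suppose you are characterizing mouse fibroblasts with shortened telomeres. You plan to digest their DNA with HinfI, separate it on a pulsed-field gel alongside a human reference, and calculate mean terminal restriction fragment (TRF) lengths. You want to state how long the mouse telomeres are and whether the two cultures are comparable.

Sequence both cultures, because equal TRFs do not establish equal repeats. In C57BL/6-derived fibroblasts, expect the HinfI mean to be roughly 10 kb greater than the sequenced median. Mouse cells that match human cells on a gel can have much shorter repeats. Evidence for that match stops at one mouse line and one engineered human line, and other strains or enzymes may give different gaps.

**To measure the repeats:**

1. Prepare 10–20 µg of high-molecular-weight DNA, or 1–10 µg per sample for multiplexing.
2. Run NanoTelSeq. This long-read method picks up very short telomeres missed by pulsed-field gels, although its accuracy on DNA of known length has yet to be established.
3. Order reads from longest to shortest. Keep those exceeding the running median telomere length plus 100 nucleotides, to limit bias from truncated reads.
4. Compare the median repeat lengths.

**To gauge your gel's offset:**

1. Load one pulsed-field gel with equal amounts of HinfI-cut mouse DNA covering long through short telomeres.
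2. Fit the line: mean TRF = intercept + slope × denatured telomeric signal. The intercept estimates the offset, roughly 10–15 kb in fibroblasts of this background.
3. Repeat the gel, and run the shortest sample on a constant-field gel to look for missed fragments.

An intercept near zero needs little correction. If it is substantial, stable and well below your sample's mean, try subtracting it first. The remainder is not a validated repeat length, and short telomeres can be overcorrected almost to nothing.

**Why do the mouse gels read so long?** Probably because some mouse subtelomeres contain few HinfI sites, leaving long stretches of nontelomeric DNA attached to the repeats. Gels overlooking short fragments, sequencing favoring them, and means exceeding medians may add to the gap.

Stay with gels for substantial shortening within a line. Sequence instead of subtracting if the intercept varies widely or nears the TRF length, if many fragments are missed, or whenever you mean to call the telomeres human-length.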